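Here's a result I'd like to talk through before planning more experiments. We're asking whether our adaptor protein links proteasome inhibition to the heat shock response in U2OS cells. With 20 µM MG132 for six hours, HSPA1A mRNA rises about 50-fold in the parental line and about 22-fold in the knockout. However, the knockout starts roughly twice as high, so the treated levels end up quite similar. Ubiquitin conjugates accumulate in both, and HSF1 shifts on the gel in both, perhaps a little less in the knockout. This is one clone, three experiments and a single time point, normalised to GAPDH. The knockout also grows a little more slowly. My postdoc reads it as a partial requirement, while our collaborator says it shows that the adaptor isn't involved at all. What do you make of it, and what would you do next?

I lean towards your collaborator, though "not involved at all" goes too far. A twofold higher baseline multiplied by 22 gives 44, against 50 in the parent, so nearly all the difference in fold induction comes from the denominator. The adaptor looks dispensable for the response to MG132 at this dose and time, and a slightly smaller HSF1 shift is too soft to argue otherwise.

The raised baseline is the more interesting observation. Together with slower growth, it could mean mild chronic proteotoxic stress, but it could just as easily be a clonal quirk. Also, 20 µM for six hours is probably near saturation and could hide a change in sensitivity or speed.

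I'd first replot everything relative to untreated parental cells, and test the genotype by treatment interaction on the ΔCt values. Check the raw GAPDH Cts, and add two other references, such as RPLP0 and TBP.

Next, compare parent, knockout and a rescue at near-endogenous expression, ideally with two more clones or a fresh knockout pool. Try 0.5, 2, 5 and 20 µM MG132, then sample a submaximal dose at one, two, four and six hours, measuring DNAJB1 and BAG3 too.

A rescuable delay or dose shift would support your postdoc, and bortezomib and heat shock would then test its specificity. If only the baseline rescues, pursue a role in basal proteostasis. If neither does, try bortezomib once anyway, since MG132 also hits other proteases and a second route to HSPA1A, though less likely, could mask a requirement. If the knockout responds normally to that too, I'd drop the idea.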